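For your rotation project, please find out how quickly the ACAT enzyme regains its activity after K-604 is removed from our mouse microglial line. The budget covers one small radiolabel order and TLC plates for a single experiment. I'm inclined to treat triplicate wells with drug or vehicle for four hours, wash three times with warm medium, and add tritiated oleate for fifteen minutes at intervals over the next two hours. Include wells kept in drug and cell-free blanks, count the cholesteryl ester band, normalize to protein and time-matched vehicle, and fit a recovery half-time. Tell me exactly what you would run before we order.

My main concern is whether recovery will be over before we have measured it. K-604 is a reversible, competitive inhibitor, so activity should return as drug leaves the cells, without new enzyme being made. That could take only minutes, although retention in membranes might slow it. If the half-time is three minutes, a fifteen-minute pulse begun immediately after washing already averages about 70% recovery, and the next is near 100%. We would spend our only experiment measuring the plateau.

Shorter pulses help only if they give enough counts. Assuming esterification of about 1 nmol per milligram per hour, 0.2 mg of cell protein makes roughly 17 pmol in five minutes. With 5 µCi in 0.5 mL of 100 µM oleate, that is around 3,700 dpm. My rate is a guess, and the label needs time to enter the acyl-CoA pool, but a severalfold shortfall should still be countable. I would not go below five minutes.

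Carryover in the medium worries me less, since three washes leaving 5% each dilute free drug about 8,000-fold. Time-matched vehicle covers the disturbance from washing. Vehicle wells do not share four hours of blocked esterification, however, so I should ask what that leaves behind besides drug. Unused cholesterol may collect near ACAT and drive faster labeling while some enzyme is still inhibited. You asked about the enzyme, and even short pulses would confuse its recovery with that extra supply.

My order would therefore be labeled oleoyl-CoA, for assaying CHAPS lysates in mixed micelles containing a fixed excess of cholesterol. Logic alone cannot tell us whether a reversible drug still inhibits after such handling. Limited experimental evidence suggests that K-604 does, and wells lysed without washout will show whether that holds here.

I would treat for four hours, wash three times, and lyse triplicate drug and vehicle wells at 0, 5, 15, 30, 60, 90 and 120 minutes. Reactions would run for ten minutes at 37°C beside cell-free blanks. I would then count the cholesteryl ester band and fit recovery after normalizing to protein and time-matched vehicle.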